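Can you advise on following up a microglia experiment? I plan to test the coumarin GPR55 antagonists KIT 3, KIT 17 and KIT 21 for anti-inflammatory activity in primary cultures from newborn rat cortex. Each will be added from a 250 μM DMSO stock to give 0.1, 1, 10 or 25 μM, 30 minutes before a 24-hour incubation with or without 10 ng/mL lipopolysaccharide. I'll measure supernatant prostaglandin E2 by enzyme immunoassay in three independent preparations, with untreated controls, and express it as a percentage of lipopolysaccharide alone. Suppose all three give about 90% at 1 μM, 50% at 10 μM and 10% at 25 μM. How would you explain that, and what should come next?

The detail that stands out is your 250 μM stock. Reaching 1, 10 and 25 μM from it puts 0.4%, 4% and 10% DMSO in the wells, and you have no matching vehicle controls. Primary microglia usually tolerate about 0.1%, but 4% for 24 hours is likely to suppress their responses and injure them, and 10% will probably kill many.

Fewer healthy cells would release less prostaglandin E2, so cell damage is a real concern here, with the solvent as the likeliest cause. DMSO alone could produce your whole curve, which would also explain why three different compounds look alike. You could not claim anti-inflammatory activity or GPR55 involvement from these data.

Make stocks of about 25 mM, if solubility permits, and hold DMSO at 0.1% in every well, including lipopolysaccharide alone. Measure viability in parallel at 24 hours, for example by ATP content and cell counts. If you have already run the experiment, test 0.4%, 4% and 10% DMSO with lipopolysaccharide too. Pursue mechanism only if inhibition persists in healthy cells against matched vehicle.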